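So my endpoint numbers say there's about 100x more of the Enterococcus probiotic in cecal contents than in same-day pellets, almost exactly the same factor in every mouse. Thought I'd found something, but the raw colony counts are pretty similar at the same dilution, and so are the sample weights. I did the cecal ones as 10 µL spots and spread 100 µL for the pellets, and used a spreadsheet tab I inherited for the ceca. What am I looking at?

You're probably looking at a tenfold spreadsheet error on top of a tenfold difference in the counts. Equal colonies from a tenth of the volume means 10x more in the ceca, assuming equal homogenization volumes. I'd check these in order:

1. The inherited tab may correct twice for spot volume, or count the initial 1:10 homogenate twice.
2. The pellet tab may omit the 0.1 mL correction.
3. The tab's homogenization volume may not match yours.

Enter identical dummy data in both tabs: 20 colonies at a 1e-4 dilution, from 0.1 g in 1 mL total homogenate. You should get 2e8 CFU/g for spots and 2e7 for spreads.

Before trusting the remaining 10x, check that replicate spots were averaged rather than summed, then plate both sample types by the same method.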